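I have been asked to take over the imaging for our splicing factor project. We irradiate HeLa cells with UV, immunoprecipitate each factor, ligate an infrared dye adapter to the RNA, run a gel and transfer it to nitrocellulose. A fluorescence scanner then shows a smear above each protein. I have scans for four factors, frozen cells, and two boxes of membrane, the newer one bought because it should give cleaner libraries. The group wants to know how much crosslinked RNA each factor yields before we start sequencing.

The usual approach is to integrate each smear and call it crosslinked RNA, assuming that nitrocellulose holds protein and lets free RNA through. However, some products also hold RNA that was never crosslinked, and the scanner sees its dye equally well. With biotin detection, expect background near a tenth of the signal, occasionally a fifth or more. That guidance rests on few products, so I need our own values.

1. For every factor, I will immunoprecipitate from equal amounts of irradiated and unirradiated cells and label both identically. This pairing matters most.
2. I will run each pair side by side, splitting the samples so that both membranes receive the same material.
3. At one unsaturated scanner setting, I will measure the region we would excise in each lane and subtract local background.
4. I will calculate R = irradiated signal / unirradiated signal. Then 1/R roughly gives the share that does not depend on UV.
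5. I will investigate R below about five, which is a guide and has not been validated as a cutoff. Unirradiated signal that drops on the other product implicates the membrane. Two faint lanes suggest poor crosslinking or recovery.
6. Separately, I will search input libraries for foreign sequences. Inputs receive adapters only after transfer, so they readily pick up the membrane's own RNA. Our newer box could carry less of that while retaining more of our sample.
7. Before rejecting either product, I will make replicate libraries on both and compare peak fold-enrichment over size-matched input, recovery of significant peaks, and enrichment of repetitive and abundant RNA families.

If the membranes agree about as well as replicates on one membrane, retention is unlikely to be distorting our profiles. That is the usual outcome with input normalization, though I cannot assume it without. My report will describe each smear as enriched for crosslinked RNA and give the estimated remainder for that product.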